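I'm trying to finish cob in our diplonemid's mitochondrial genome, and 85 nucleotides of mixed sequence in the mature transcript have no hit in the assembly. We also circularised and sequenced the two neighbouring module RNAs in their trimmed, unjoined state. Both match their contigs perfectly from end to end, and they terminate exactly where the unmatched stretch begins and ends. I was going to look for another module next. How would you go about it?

Go ahead with that search. Such gaps can be heavily edited ends of adjacent modules, but your sequenced RNA ends show that neither neighbour reaches into this one. Search all contigs and raw DNA reads for the stretch. If exact matching fails, allow genomic A opposite cDNA G and genomic C opposite cDNA T, since a separate module could itself be edited. Assemble the hits and seek precursor reads joining the candidate to its own flanks. If nothing turns up, list it as unassigned, because its chromosome may be unsampled.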